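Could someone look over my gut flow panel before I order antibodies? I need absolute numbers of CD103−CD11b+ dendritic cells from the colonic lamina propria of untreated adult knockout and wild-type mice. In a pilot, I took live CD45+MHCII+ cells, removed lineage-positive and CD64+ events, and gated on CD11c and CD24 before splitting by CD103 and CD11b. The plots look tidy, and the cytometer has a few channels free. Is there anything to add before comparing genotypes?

Spend two of those channels on CD14 and CD26. Your final gate hides macrophages that carry MHCII, CD11c, CD11b and CD24 yet have no CD64, F4/80, CD88 or CX3CR1. Expect roughly 30% of the gate to stain for CD14. Only some of that is macrophages, and the rest is genuine dendritic cells (DCs). Thus CD64 exclusion overcounts, while CD14 exclusion undercounts. CD26 tells the two apart.

Here is the full procedure.

1. Dissect matching regions. Both CD14+ populations are plentiful distally, and the macrophages are prominent proximally too.
2. Start with live, lineage-negative CD45+MHCII+ events and remove anything expressing Ly6C, CD64 or CD88. CD88 helps because ordinary macrophages and transitioning monocytes stain more brightly for it than for CD64. Never put CD14 in this dump.
3. Draw your CD11c+CD24+ gate, followed by CD103−CD11b+.
4. Open a CD14 versus CD26 plot and place the lines using staining controls. Your CD103+ DCs show where CD14−CD26+ lies, and your ordinary macrophages show where CD14+CD26− lies.
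5. Score CD14−CD26+ events as conventional DCs, CD14+CD26+ events as colon-specific DCs, and CD14+CD26− events as atypical macrophages.
6. For each animal, calculate DC number = parent count × combined fraction in the two CD26+ gates. Do not just take off 30%, because that figure includes DCs and your genotypes may differ.

The pilot cannot be corrected afterward. Label it "CD64−CD103−CD11b+ mononuclear phagocytes," note that it probably overstates recovered DCs, and stain more mice.

The scheme comes from a single lab and is untested in inflammation, so a check is worthwhile. Sorted macrophages should eat zymosan readily, whereas the DCs should do so weakly. FLT3L deficiency should cut the DCs by half or more and mostly spare the macrophages. IRF4 or CCR2 knockouts won't settle it, since both CD14+ populations need both genes.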